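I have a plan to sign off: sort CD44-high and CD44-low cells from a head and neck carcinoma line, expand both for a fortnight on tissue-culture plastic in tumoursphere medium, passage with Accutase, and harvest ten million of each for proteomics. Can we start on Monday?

What stops me is that a recipe for picking out one population is being asked to maintain two, and on a different surface. Such recipes may succeed by killing unwanted cells, without holding the rest in any particular state. We could lose the CD44-low sample and publish a blended proteome as the CD44-high one.

I know this can happen with transformed mammary cells. On plastic in mammosphere medium, the stem-like fraction can produce epithelial CD44-low/CD24-high cells in two weeks and the non-stem fraction dies, although both can remain stable for about a month in supplemented 10% serum medium. There's no established explanation, reports conflict, and ours is another tissue, so I need a direct check.

Monday's sort will become a pilot. Both fractions get 14 days attached in either tumoursphere medium or DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone. We'll scale up only where both retain their viability, markers and appearance.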